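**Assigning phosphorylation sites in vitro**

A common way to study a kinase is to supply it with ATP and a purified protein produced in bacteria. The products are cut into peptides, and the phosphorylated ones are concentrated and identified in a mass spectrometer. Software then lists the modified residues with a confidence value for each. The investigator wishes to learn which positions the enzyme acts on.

Run at least three reactions containing the same substrate batch and ATP but no kinase, and carry them through the same digestion, enrichment and measurement as the replicated kinase reactions. Attribute a site to the enzyme only when its normalised peak area rises reproducibly above these controls. Accepting the whole list is unsafe because bacterial substrate alone can give confident sites, possibly half the total. They surface intermittently, so a lone control misses many. Not every laboratory sees this background, and the controls will show whether your preparation has it.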